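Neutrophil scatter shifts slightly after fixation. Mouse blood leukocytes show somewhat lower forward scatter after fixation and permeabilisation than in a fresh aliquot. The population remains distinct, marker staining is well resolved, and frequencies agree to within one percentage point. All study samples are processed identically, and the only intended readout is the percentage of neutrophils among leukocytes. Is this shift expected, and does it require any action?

Yes, this is expected, and it needs no corrective action. Fixation and permeabilisation change cell size and refractive index, so forward scatter commonly falls, and side scatter can move too. With a distinct population, well resolved markers and frequencies within one percentage point of fresh cells, you have already shown that your readout holds up.

Draw the scatter gates on fixed samples, keeping the leukocyte gate generous and the forward scatter threshold low enough to retain the shrunken lymphocytes, since they count towards your denominator. Keep the fixation time and acquisition settings consistent, and carry on with the study.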